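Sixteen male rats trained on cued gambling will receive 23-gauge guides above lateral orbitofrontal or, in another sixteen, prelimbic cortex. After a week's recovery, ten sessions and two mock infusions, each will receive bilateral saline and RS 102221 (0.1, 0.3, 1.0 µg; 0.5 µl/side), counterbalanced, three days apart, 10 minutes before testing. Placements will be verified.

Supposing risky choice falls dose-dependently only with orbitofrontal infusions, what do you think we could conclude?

The natural reading is that blocking 5-HT2C receptors in lateral orbitofrontal cortex reduces risky choice on this cued task, implying that signalling through these receptors normally helps sustain it.

Guide cannulae and repeated infusions do injure tissue, and orbitofrontal damage can alter decision-making, so it is reasonable to ask whether injury could produce this result. To do so, it would have to vary with dose. Here, each rat is its own control and carries the same implants during saline and drug sessions, with the same injector insertion and volume. Any lasting surgical effect is therefore already in the saline baseline. Damage accumulating over four infusions would follow session order, which counterbalancing spreads across doses. It could add noise, but it would not generate an orderly dose response. Recovery, ten further sessions and mock infusions also allow performance to settle before testing.

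The pharmacological reading therefore holds. With placements verified, you could conclude that RS 102221 acts in lateral orbitofrontal cortex to reduce risky choice dose-dependently in male rats, consistent with a local role for 5-HT2C receptors. The prelimbic group argues against a general effect of delivering the drug into frontal cortex, and a region-by-dose interaction is the appropriate test for stating that the sites differ. The prelimbic result itself means no detectable effect at these doses. No additional sham or lesion group is needed.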